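**Samples that wait**

A tube of mouse blood left on ice for two hours can lose most of its plasma arginine. The enzyme arginase probably keeps converting it to ornithine, and tubes are affected unevenly. A handling delay can then pass for a difference between animals.

Protein chemists face a similar trap with SpyCatcher and SpyTag, which bond to each other permanently. Joining can apparently continue after samples are boiled and stored, possibly through refolding, so older samples look better coupled. In both cases, the sample's age gets mixed up with the quantity being studied.

**Exercise**

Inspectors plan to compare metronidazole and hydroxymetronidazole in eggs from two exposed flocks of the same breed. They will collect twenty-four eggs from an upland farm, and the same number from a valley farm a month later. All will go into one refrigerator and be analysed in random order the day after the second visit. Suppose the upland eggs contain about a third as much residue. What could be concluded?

**Solution**

The upland eggs correspond to the delayed blood and the older gel samples. Randomising the run cannot remove their extra month. Like arginine, their residues will read low, and the farm could wrongly be credited with less contamination. The resemblance is one of pattern, since the cause in eggs is unknown.

Refrigeration does not preserve either compound. After a month at 4 °C, expect about 40% of the metronidazole and 25% of the hydroxymetronidazole to remain. Identical flocks could therefore differ about threefold, and the result would establish only that both had residues. These fractions rest on limited evidence, so do not use them to correct reported values.

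Instead, homogenise eggs on each collection day, assay a portion, and freeze single-use aliquots at −20 °C, which preserves both compounds for a month. Schedule the joint run within that period.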